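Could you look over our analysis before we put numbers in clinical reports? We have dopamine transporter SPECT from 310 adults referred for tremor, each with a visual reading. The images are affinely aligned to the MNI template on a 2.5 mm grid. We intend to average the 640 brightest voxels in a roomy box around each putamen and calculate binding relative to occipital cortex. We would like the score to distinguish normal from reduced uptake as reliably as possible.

I would make one change: replace 640 with a count calculated for each patient. The striatum scales roughly as intracranial volume^0.4, so stretching a small head to template size overenlarges it. A constant count then covers only its peak, and early loss can look normal. Large heads are pushed toward falsely low scores.

First, express each transform as native millimeters to template millimeters, inverting it or removing voxel scaling if necessary. The absolute determinant of its 3 × 3 linear part is DET. Confirm that your smallest heads have the largest values, within a range of roughly 0.9 to 2.0.

Next, use **round(640 × DET^0.6)** voxels per side, making sure the boxes have plenty to spare. Calculate (selected mean / occipital uptake) − 1 and classify on the worse side. Set fresh normal limits, since normal scores will drop by about a tenth.

Finally, verify the change locally, because its support rests on a whole-brain reference. Your visually normal scans should depend less on DET, cluster more tightly, and separate somewhat better from the reduced ones.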